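A hasty reader, told that mouse cells were immortalised with large T, a protein that inhibits the damage regulator p53, would expect p53's target genes to stay silent. Yet severe, sustained DNA damage can switch them on, probably because restrained p53 is still there to be roused. Whenever a component is suppressed but still present, a strong stimulus or a sensitive response can draw a sizeable effect from it.

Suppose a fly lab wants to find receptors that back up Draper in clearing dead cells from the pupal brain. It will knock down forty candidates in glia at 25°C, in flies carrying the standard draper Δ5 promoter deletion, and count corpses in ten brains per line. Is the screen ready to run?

Not while it counts a suppressed gene as a missing one, since whatever survives will pass for the work of something else. Like the fibroblasts, Δ5 flies keep the gene's coding sequence, and they make some protein. Clearance credited to a backup could be Draper's own, and hits could simply be its helpers.

This is only a suspicion for corpse clearance, but in axon pruning Δ5 leaves most mushroom bodies normal while a coding null affects every one. The lab should first obtain a coding null, confirm protein loss on a pupal brain blot, and count corpses in null, Δ5 and wild type together. If substantial clearance survives in the verified null, the screen is worth running, in that background.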